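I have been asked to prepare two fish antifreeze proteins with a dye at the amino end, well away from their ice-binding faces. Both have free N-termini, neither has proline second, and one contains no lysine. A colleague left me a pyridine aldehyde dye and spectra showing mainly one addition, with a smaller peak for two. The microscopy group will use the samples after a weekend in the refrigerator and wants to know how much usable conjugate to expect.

The usual approach is to report the one-dye peak as N-terminal product, but that peak includes molecules carrying their only dye somewhere else. Lacking lysine is no guarantee, since 2-pyridinecarboxaldehydes can form lasting adducts at other sites. Those sites and their frequency are poorly understood, so I must test my own proteins.

I will set up both with this dye, another analogue and a triazolecarbaldehyde (50 µM protein, 100 equivalents, pH 7.5 phosphate, 37 °C, 23 hours). Spectra on either side of a day's cold dialysis will show which additions last. My single-label yield is the one-dye intensity over the total for all forms, unmodified included. If the two-dye peak remains, I will either drop that reagent or digest the one-dye material and locate the label by tandem mass spectrometry.

The weekend matters as well. Two cold days can cost anything from nothing to over half the label, depending on the pair. I will rehearse storage and imaging conditions while dialyzing, because leftover dye hides losses. Then I will choose separately for each protein and quote the terminal single label still present on Monday.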